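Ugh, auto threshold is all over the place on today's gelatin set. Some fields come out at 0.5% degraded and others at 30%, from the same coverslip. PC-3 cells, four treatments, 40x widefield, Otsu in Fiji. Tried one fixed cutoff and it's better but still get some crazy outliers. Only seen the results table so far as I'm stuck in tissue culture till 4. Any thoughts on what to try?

Otsu is the main culprit, because it splits every image into two classes even when there is almost no degradation. The outliers with a fixed cutoff probably reflect uneven brightness or coating defects. When you're out, open the three worst fields and three normal ones beside their masks, and check these in order:

1. If the mask picks up corners or a smooth gradient, correct the shading. Divide each image by a flat-field reference, such as the median of several no-cell fields, using 32-bit output.
2. If whole fields are dimmer, suspect bleaching, coating thickness or changed exposure. Divide each by its own intact-gelatin intensity, for which the median works if degradation is sparse.
3. If you see scratches, bubbles, coverslip edges or poor focus, exclude those fields by a rule applied blind to treatment.
4. If sharp-edged gaps beside cells have bright, bunched rims, the cells may have torn the film. Exclude the gaps and folds before thresholding and record torn area per treatment, since one that alters adhesion or contractility could tear more.
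5. If other dark spots sit under cells or along their tracks, they may be real, since degradation can be patchy. Keep them and normalise to cell number or area.

After correction, start with a cutoff around 70 to 80% of intact intensity, tune it until no-cell areas read near zero, and lock it for all four treatments. Add a small minimum size in Analyze Particles to remove noise. If that still fails, train a Weka or ilastik classifier. You probably won't need to reimage.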